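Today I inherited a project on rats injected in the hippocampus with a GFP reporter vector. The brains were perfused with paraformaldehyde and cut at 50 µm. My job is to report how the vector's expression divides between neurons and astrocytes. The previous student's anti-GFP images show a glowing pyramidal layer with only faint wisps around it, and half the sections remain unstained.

An antibody reports only the GFP it can bind, and aldehyde fixation probably hides some of it. Neurons may have signal to spare while slender astrocytes fall below detection. That glowing layer therefore cannot vouch for the wisps, and counting now could give the vector a neuronal preference it lacks.

I will split adjacent sections from each rat into two sets, adding uninjected brain to both. One set gets 15 minutes at 80°C in 0.1 M Tris (pH 8.0) containing 50 mM glycine, followed by cooling and a phosphate buffer rinse. Only then will I block both and stain for GFP with NeuN or GFAP. I need the antibody because heat may dim native fluorescence.

Confocal settings stay fixed, and each set takes its threshold from its own uninjected tissue. For each marker, I will divide double-positive cells by all marker-positive cells.

The support is slim and comes from transgenic mice, so rats may differ. I will adopt heating if the astrocyte fraction rises with clean controls and intact morphology and markers. If nothing changes, I will drop it.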